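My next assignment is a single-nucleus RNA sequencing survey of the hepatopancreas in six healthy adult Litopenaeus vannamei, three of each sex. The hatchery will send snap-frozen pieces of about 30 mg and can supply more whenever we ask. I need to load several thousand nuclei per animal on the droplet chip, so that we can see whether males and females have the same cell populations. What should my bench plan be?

Most people would reach for the standard Tween-20 extraction, but bench experience with this tissue is that the nuclei come out too degraded to use. Handling or digestive enzymes could be the real culprit. Still, mincing without detergent gives smooth, round nuclei, so I'll do that, quickly and on ice.

My stock will be 146 mM NaCl, 10 mM Tris-HCl at pH 7.5, 1 mM CaCl₂ and 21 mM MgCl₂. Mincing buffer takes 2 mL of stock, 20 µL of 2% BSA and 1.86 mL of nuclease-free water. The wash is half-strength stock with 40 U/mL RNase inhibitor.

Each piece goes from dry ice into 1 mL of mincing buffer for a minute of scissor work, then 30 seconds each with a P1000 and a P200. I'll strain at 40 and 20 µm, rinse with 1 mL of mincing buffer, add 3 mL of wash, spin at 500 g for five minutes at 4°C, and resuspend in 600 µL of wash.

Smooth outlines in trypan blue won't guarantee a library, so I'll order duplicate pieces from every animal.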